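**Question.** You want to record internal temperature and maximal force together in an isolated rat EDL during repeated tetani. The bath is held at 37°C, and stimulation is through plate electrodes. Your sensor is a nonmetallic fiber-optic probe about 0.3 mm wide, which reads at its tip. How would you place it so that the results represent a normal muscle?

**Model answer.** Electrical pickup from the stimulator is no concern, because the probe is optical.

Placement does, however, mean boring into a tissue made of long force-bearing units. Each may fail completely when opened anywhere, so a small bore can have a disproportionate effect. A probe threaded along the EDL would cross many oblique fibers, and both force and heat production could be underestimated.

A 30G needle has about the same width, and two lengthwise passes lower this muscle's maximal specific force by some 30% without any fluid, probably by disabling the fibers crossed. The cost of one indwelling probe is unknown, but injecting nothing is no assurance of safety.

I would use a single insertion by the shortest route to the center. I would measure force at 100–200 Hz before and after placement, alongside unpierced muscles handled equally long, since twitches could miss the deficit. If force fell, I would try a shallower placement and report the remaining loss with the temperatures.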